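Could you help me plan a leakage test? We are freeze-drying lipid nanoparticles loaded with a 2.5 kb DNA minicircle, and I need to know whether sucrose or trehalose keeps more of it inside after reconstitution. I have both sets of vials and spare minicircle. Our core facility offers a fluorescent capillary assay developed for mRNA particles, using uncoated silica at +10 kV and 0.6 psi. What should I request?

Your cargo is circular DNA, and the facility's assay was built for mRNA. Under its conditions, free plasmid overlaps dye-stained particles, and a minicircle may well do the same. A leaky formulation could then pass as protected.

Above all, request a dynamic neutral coating to suppress electroosmotic flow, and a run at −10 kV with 0.6 psi forward pressure. With SYBR Green in pH 8.0 Tris, look for escaped DNA well before the particles. Support for this approach is limited and comes from plasmid, so first verify that added minicircle raises the leading peak proportionally and is recovered.

Next, split each vial. Stain one portion intact. Give the other ten minutes in 10–50% propanol at room temperature before staining, using enough that release levels off. Calibrate both with minicircle standards matched for sugar and solvent, and correct for dilution. Divide the free concentration by the total and multiply by 100. Raw area percentages would inflate leakage because enclosed DNA is dimmer. Bear in mind that "free" may include DNA–lipid complexes outside the particles.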